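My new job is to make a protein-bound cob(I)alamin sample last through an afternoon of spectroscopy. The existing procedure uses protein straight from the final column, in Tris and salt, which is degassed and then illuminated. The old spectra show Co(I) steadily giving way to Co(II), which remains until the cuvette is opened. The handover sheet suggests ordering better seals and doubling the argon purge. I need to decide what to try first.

Before buying seals, I should look at what the product tells me. With CarH, oxygenated buffer takes Co(I) to Co(III) in around a millisecond, and air oxidises Co(II) within seconds to minutes. Lasting Co(II) is therefore a poor fit to a substantial leak, though trace oxygen remains possible.

What further purging cannot remove is the Tris. CarH loses Co(I) more quickly in it than in phosphate, so my first move is a complete exchange into 50 mM sodium phosphate and 100 mM NaCl, pH 7.5. That recipe is unoptimised, and the effect is established only for CarH, so I will keep a Tris portion as my control.

Both cuvettes get the same pH, ionic strength, temperature, purge and light. I will monitor 388 nm for Co(I) and 475 nm for Co(II), then get each half-life as ln(2)/k if a single exponential fits. If phosphate wins, and adding Tris back speeds the loss in step with its concentration, I have good reason to change the procedure. The half-life, recorded with its conditions, will tell me whether an afternoon is realistic.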